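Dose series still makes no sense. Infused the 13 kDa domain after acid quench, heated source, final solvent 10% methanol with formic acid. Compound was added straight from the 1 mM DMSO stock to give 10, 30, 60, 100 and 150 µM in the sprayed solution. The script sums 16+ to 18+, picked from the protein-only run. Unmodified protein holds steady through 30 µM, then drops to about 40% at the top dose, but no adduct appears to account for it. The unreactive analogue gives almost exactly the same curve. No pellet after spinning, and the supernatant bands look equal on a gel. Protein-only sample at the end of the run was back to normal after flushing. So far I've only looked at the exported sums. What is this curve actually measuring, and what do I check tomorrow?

Your curve is most likely measuring the effect of DMSO on the electrospray. From a 1 mM stock, those doses contain 1, 3, 6, 10 and 15% DMSO. The matching analogue curve and missing adduct argue against reaction, while the spin and gel argue against precipitation.

There are three explanations worth separating.

- The likeliest is that the charge envelope has moved below your 16+ to 18+ window. In a heated source, roughly 5 to 15% DMSO can lower the charge even of an acid-unfolded protein, possibly by compacting it. The shift can reach two or three charges near 15% but is small up to about 3%, which fits your steady signal through 30 µM. Summing the whole envelope should recover much of the loss.
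- DMSO may also be suppressing ionisation or impairing desolvation. The whole envelope would then be weaker or broader, and the fix is less DMSO.
- Both compounds could be suppressing the signal themselves. You would see a bigger drop than with DMSO alone, and would need to remove them before spraying.

Tomorrow, open the raw spectra first. Overlay the protein-only, 30 µM and 150 µM runs across the full m/z range, looking for growth at 15+ and 14+ (about m/z 870 and 930) as 18+ fades. DMSO doesn't lower charge on every setup and can raise it, so check both sides of your window. Then deconvolve the spectra and look for the expected adduct mass, since the script could have missed a product too.

Next, infuse protein with 0, 1, 3, 6, 10 and 15% DMSO and no compound, using the same script and flushing between samples. If that reproduces the curve, you have your answer. If time is short, compare just 0%, 15% and your top dose.

For the repeat, use a 15 mM stock if solubility allows, dilute it in DMSO, and add equal volumes so that every sprayed sample contains 1%, including the control. Set the script's charge states from that control. Report adduct divided by adduct plus unmodified protein over all charge states. If you're stuck with the 1 mM stock, match the DMSO throughout and desalt on a C4 tip or trap after quenching.

Include a known labelling reagent, such as N-ethylmaleimide if the target is cysteine. If that labels and your compound doesn't, check the incubation pH, remove any DTT and incubate longer.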